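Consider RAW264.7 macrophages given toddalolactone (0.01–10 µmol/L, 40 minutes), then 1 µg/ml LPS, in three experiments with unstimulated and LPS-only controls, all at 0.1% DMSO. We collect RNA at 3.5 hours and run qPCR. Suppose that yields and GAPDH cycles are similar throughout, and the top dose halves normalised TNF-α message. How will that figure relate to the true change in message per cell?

The main thing that could separate your figure from the per-cell change is a moving denominator. If toddalolactone killed or damaged the cells, less TNF-α message might reflect injury. However, cell loss alone largely cancels on normalisation, and damage extensive enough to halve the signal in about four hours would probably reduce RNA yield or delay GAPDH. You see neither, and DMSO is matched, so toxicity is an unlikely explanation.

GAPDH itself could also respond to treatment, since activated macrophages become more glycolytic. To create your result, though, it would have to double at the top dose relative to LPS alone, appearing about one cycle earlier. Similar cycles and similar yields argue against that. There is also little time for cell number or RNA content per cell to change appreciably.

Your figure should therefore track the true change closely: the top dose leaves about half as much TNF-α message per cell as LPS alone, corresponding to a TNF-α signal roughly one cycle later. That is a population average at 3.5 hours, and it could arise from either reduced transcription or faster decay.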